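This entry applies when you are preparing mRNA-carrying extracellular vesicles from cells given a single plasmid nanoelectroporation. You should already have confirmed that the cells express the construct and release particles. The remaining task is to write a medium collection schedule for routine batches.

1. Save and replace medium every 4 hours from 0 to 32 hours, because vesicle mRNA can peak as soon as cellular mRNA does, around 8 hours.
2. Measure both transcript copies and particles in each fraction's purified vesicles, because cargo can fall while expression persists and release climbs toward its roughly 12-hour peak.
3. Pool from the start until fractions add many particles but few copies, because continuing dilutes the product. Try 0–16 hours first.
4. Repeat for new cells, cargoes or pulses, because these timings are not broadly established.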